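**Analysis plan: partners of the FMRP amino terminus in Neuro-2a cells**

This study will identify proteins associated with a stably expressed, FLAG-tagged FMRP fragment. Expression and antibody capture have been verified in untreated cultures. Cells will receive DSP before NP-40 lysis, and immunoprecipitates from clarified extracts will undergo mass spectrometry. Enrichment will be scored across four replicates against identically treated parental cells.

Dose selection will precede proteomics, because conventional millimolar DSP can remove most of this bait during clarification, probably as linked RNA-protein networks. A short twofold series would not reach the expected 1–10 µM window.

The provisional condition is 10 µM for 30 minutes at room temperature. As it is unvalidated in this line, a pilot will cover zero and 0.5–100 µM. We will calculate pellet-to-soluble ratios for bait and endogenous FMRP, adopt the highest dose before either clearly rises, and check partner recovery against uncrosslinked samples.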